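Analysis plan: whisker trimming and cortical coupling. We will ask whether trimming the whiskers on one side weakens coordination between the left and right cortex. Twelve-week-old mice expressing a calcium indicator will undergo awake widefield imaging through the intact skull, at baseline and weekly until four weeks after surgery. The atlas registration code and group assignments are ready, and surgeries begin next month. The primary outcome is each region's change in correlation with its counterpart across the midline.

Each correlation comes from light that has crossed bone, adhesive and glass at two mirrored locations. A blind patch at either location invalidates the pair. Cyanoacrylate and methacrylate cements set on their own and tend to lock in bubbles and drying artifacts. A patch emerging after baseline could therefore resemble lost coupling.

We will use Norland Optical Adhesive 61 (NOA61) under glass, because it remains liquid and correctable until exposed to ultraviolet light. We will omit pretreatment, since EDTA adds no measurable vessel visibility and urea/detergent clearing usually deteriorates within weeks.

**Preparation**

1. Glue a head plate around both hemispheres on clean, dry bone, keeping the field free of glue. Wait about ten minutes.
2. Place a little NOA61 centrally, since filling the well first leaves an uneven surface.
3. Remove bubbles and lower a coverslip about 10 mm across and 0.15 mm thick.
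4. Fill from the edges, keeping the upper face clean.
5. Remove every remaining bubble under magnification. This is the last chance for correction.
6. Shield the eyes and cure until solid, starting from two to five minutes at 310–330 nm. Test a spare drop beforehand and avoid prolonged exposure, which causes heating.
7. Cap the window before cementing around the plate and between sessions.

**Analysis**

On surgery day and weekly, we will compute speckle flow maps as 1/K², where K is local standard deviation divided by mean intensity. Artifacts appear black, and we will report their area divided by window area. Separately, we will mask the rim and artifacts in 530 nm images, apply Otsu thresholding and track the percentage of vessel pixels. Obscured pixels and their mirror partners will be excluded before calculating regional correlations.

**Limits**

Evidence is thin, results across laboratories are mixed, and connectivity mapping is established only with EDTA plus NOA61. The surgeon should therefore verify coverage, clarity and usable maps in pilot animals first.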